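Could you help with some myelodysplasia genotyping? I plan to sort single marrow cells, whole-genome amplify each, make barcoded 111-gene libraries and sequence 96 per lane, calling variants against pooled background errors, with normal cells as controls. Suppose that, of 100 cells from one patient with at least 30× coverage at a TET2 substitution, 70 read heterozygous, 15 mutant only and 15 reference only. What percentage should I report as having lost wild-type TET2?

A heterozygous cell starts with just one copy of each allele, so if either fails to amplify, it reads as homozygous. Coverage of 30× cannot rescue an allele that never reached the library. Your pooled background helps with copying errors, which would rarely recreate this exact substitution anyway, but it does not correct for dropout.

The 15 reference-only cells are the clue. Dropout should remove either allele about equally often, whereas loss of wild-type TET2 adds only to the mutant-only class. An entirely heterozygous population in which 30% of cells lose one allele during amplification would give exactly 70:15:15, and that rate is plausible for single cells.

The cancellation isn't guaranteed, however. Some reference-only cells could be unmutated marrow cells, which would imply less dropout and leave room for some real loss. Your normal controls cannot show dropout at this position because they have two reference alleles, and their rate elsewhere may differ with cell condition and lysis. Germline heterozygous SNPs in the patient's own cells are a better calibration.

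I would report that 15% of cells read mutant only, matched by 15% reading reference only, with no evidence of wild-type loss beyond dropout. The simplest estimate is about zero, although a small subclone is not excluded. To look for one, type informative SNPs along 4q, spaced widely enough to amplify independently. A large deletion or copy-neutral loss of heterozygosity will remove the same haplotype across the mutant-only cells, while dropout will give scattered losses from both.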